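Check the deletion host before ranking genes by growth

In an inherited multiple-deletion host, plasmid-borne genes that restore growth can all give nearly the same slow rate, even when their enzyme activities in cell extracts differ about 30-fold. The native gene does no better, reaching only about a third of the wild-type rate. Comparing candidates only with that positive control therefore makes weak enzymes look as good as the native one. In a better host, native rescue is about twice as fast, and the same plasmids give rates spanning more than twofold.

The likely cause is an unidentified background defect that caps growth, although poor maintenance or tolerance of the plasmid in the slow host remains possible.

Before ranking genes in an inherited host, grow replicates carrying empty vector, the native gene or a known weak but functional enzyme alongside the wild-type parent, all in the assay medium. If native rescue clearly beats the weak enzyme and reaches most of the parent's rate (about 70% can suffice), keep the host and screen. If the two rescues grow alike, do not rank by growth there. For intermediate results, confirm rankings with activity assays. This check detects the problem without identifying its cause.

When the host fails, compare enzyme activities in cell extracts, which reveal differences that growth hides. If you need a growth ranking and native rescue falls far below wild type, make the necessary deletions afresh with Cas9 in a healthy parent and repeat the check. A fresh host has worked in practice, but other strain changes may contribute, and rebuilding has not been compared with other remedies.

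If rebuilding would be costly, try single integrated gene copies in the existing host, in case the plasmid is at fault, and repeat the check.

This masking is established for pyruvate decarboxylases on multicopy plasmids in one Saccharomyces cerevisiae host growing aerobically on glucose, so use the check to judge other systems. Even in a better host, growth tracks activity only loosely. Measure activity and the product you want before choosing an enzyme.

A slow host still serves for finding genes that restore growth, or for comparing substrate specificity in extracts. For ranking, keep a host that recovers well and separates weak from strong enzymes, however it was built. Otherwise, rank by direct assays or move to a host that passes the check.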